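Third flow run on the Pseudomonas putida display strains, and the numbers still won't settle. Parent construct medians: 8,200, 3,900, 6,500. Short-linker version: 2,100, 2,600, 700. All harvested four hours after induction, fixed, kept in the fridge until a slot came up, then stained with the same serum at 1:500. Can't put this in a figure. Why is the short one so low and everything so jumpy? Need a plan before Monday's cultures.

My best bet for the jumpiness is the variable wait after fixation, followed by differences in cell number or cytometer settings. The short linker's staining is probably really lower, since it loses every time, but at 26%, 67% and 11% of parent, you can't yet say by how much. It may hold the epitope too close to the LPS, or reduce export or stability. Those shifting ratios also mean instrument drift alone can't explain things.

For Monday:

- Book the cytometer first, and work backward so every sample waits the same time.
- Grow three independent colonies per construct plus empty vector, and induce at matched OD.
- Split each harvest. Stain and read one portion fresh, if your facility allows. Fix the rest in 2% formaldehyde for 15 minutes, wash well, and stain portions that day and three days later.
- Stain equal numbers, about 10 million cells, from one antibody mix. Try 1:250 and 1:1,000 on the parent too, in case 1:500 is limiting.
- Hold settings constant, run beads, and freeze unfixed pellets for a Western.

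If only stored samples scatter, storage is your culprit. Equal Western bands with weaker staining suggest poor export or masking, by LPS or possibly an altered fold, while a weaker band suggests less protein. Before blaming export, treat intact, unfixed cells with proteinase K and blot. If the band disappears like the parent's while a periplasmic control survives, the protein is on the surface and your serum is missing it.

Before Monday, overlay your existing histograms. If there are two peaks, medians can jump wildly, so plot percent positive and the positive cells' median instead.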